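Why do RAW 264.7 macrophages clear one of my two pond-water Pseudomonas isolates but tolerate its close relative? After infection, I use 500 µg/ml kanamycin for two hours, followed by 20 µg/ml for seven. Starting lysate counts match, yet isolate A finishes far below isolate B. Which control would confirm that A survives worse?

Best answer: Most people would test 20 µg/ml in medium alone, but finding no killing there cannot clear the drug. Macrophages ingest kanamycin over those seven hours, and it can selectively deplete the more sensitive isolate inside them.

Rerun with the same initial kill, three thorough washes, and completely antibiotic-free medium afterwards. Spread supernatant on agar at the start, middle, and end of that incubation to verify that outside bacteria remain scarce compared with lysate counts. Then compare final-to-baseline ratios. If A now matches B, the maintenance dose explains your difference.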